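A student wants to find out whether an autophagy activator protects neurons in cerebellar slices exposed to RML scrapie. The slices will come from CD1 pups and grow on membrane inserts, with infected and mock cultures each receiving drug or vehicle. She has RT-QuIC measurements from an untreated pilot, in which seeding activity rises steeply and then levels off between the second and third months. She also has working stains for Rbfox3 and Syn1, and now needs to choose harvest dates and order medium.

CD1 mice make normal amounts of prion protein, so their slices can follow roughly the living animal's slow timetable. Even doubling the six weeks used for overexpressing tissue would probably leave no damage to prevent. The schedule follows from two successive delays.

1. Prions first have to accumulate. Existing aggregates convert normal protein, so load multiplies, roughly tenfold every eleven or twelve days, until it saturates. Describe this empirically by fitting log10 seeding activity to y = M/(1 + exp(−k(t − h))), where t is time, M is the maximum, k is the rate constant and h is the midpoint.

2. Define the plateau as y = 0.95M. Then exp(−k(t − h)) = 1/19, which gives t = h + ln(19)/k. Expect about eleven weeks. Cross-check with protease-resistant prion protein, because the measures can diverge late.

3. Degeneration then has to develop, and this is the delay that is easily overlooked. Provisionally add nine to ten weeks. That puts detectable loss near day 140, much as in mice of this genotype infected with RML.

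4. Protection can be measured only after loss appears. Harvest on days 28, 56, 84, 112, 140 and 168, concentrating replicates on the last two and making day 168 primary. Similar staining across groups on days 84–112 is no reason to stop.

5. Good cultures can last those 24 weeks. Three weekly 1 mL changes require 72 mL of dosed medium per insert, plus overage. Prepare a backup batch in case cultures fail.

6. Measure Rbfox3 and Syn1 area in confocal projections, averaging three granule layer fields per slice. Gliosis is an unreliable early warning. Unless infected vehicle slices fall below age-matched mocks, the drug test is inconclusive.

The lag estimate rests on sparse evidence and applies only to this tissue, genotype and strain. She should shorten it only if her own pilot staining shows earlier loss.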